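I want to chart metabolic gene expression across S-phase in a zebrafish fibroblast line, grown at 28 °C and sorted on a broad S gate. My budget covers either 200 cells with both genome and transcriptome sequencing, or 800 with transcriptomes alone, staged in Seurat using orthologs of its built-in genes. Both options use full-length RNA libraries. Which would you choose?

Best answer: In the larger design, your whole time axis depends on indicators selected in another organism and tissue. If they behave differently in yours, the error is systematic, and extra observations just repeat it. It is especially easy to miss when a lack of signal is given a respectable biological name.

Seurat takes its indicators from human tumors and gives the name G1 to any cell scoring below zero for both S and G2/M. Many of your 800 could thus appear not to be replicating, leaving gaps in your curves.

You might expect this to cost about a quarter of a pure S sample. In mouse embryonic stem cells it can cost most of it, with S calls confined to early S and G2/M calls to late S. The cause is probably a poor species or cell-type match. Whether fish fibroblasts suffer equally needs checking, but progression markers also differ greatly between the mouse and human lines for which they're known.

I'd take the 200, reserving some wells for G1 controls. Calculate each cell's replicated fraction from about four million DNA reads and retain those at 10–90%. Any G1 calls among these will reveal the extent of mislabeling. Fit expression against the fraction, keeping genes with a false discovery rate below 0.05 and TPM of at least 1 in at least 20% of cells. Confirm the resulting trajectory in independent fibroblast data before using those markers for RNA-only staging.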